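Low heating per gram would have made me blame the nanoparticles. In fact, warm citric acid can etch iron oxide into dissolved complexes and minute fragments, which register as iron but hardly heat. Dividing by total iron charges the particles for mass that isn't theirs.

My other reading was on mouse cheek tumors. Calipers take in normal muscle as well as tumor, so two groups can have matching readings and quite different tumor burdens. I see one fault in both: the method can't tell the target from what accompanies it.

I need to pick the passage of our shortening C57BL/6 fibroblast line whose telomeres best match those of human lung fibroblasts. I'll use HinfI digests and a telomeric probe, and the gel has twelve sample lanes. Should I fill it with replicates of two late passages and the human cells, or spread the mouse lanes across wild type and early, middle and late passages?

I'd be matching totals, and equal totals imply equal parts only if the extras are equal. My version of the etched iron or cheek muscle is subtelomeric DNA. Mouse HinfI fragments happen to carry roughly 10 kb, and human ones only a few. Replicates would just make me confident in a passage whose repeats are much too short.

So I'll take the wide series, which lets me remove the bias. I'll quantify by fluorometry after digestion, load equally, and regress the mouse means on total lane signal. If the fit is linear, its zero-signal intercept is my offset. I'll also run the late passages on a constant-field 0.7% gel, since pulsed fields can miss fragments below about 5 kb. Then I'll choose by mean minus offset, with the human value separately corrected.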